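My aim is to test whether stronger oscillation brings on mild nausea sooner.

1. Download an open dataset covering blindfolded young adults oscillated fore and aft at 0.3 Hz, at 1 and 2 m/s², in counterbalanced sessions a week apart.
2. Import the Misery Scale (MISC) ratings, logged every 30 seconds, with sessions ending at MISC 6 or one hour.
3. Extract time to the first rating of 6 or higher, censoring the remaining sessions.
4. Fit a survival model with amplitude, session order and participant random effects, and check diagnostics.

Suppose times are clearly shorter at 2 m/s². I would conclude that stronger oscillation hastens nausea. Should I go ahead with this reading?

The conclusion depends first on what a rating of 6 means. On the Misery Scale, ratings from 2 to 5 describe symptoms such as dizziness, warmth and stomach awareness without nausea, while 6 marks slight nausea. The first rating of 6 or higher therefore matches the onset of mild nausea. Because the analysis uses a threshold, it does not require the steps of the scale to be evenly spaced.

The stopping rule could look like informative dropout, since the sickest participants leave first. That would distort average ratings late in a session, but here they leave because the event has already been recorded. Sessions reaching one hour are censored at a fixed limit, which survival analysis accommodates. Logging every 30 seconds delays the recorded onset slightly in both conditions and is unlikely to create a clear difference.

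Another possibility is that participants feel the stronger motion and rate its intensity or unpleasantness instead. Blindfolding cannot hide acceleration, so some influence of expectation is possible. However, reaching 6 requires reporting nausea specifically, and motion that was merely more uncomfortable should mainly raise the lower ratings. Habituation is addressed by counterbalancing and the order term, while a week should allow acute symptoms to clear. Participant effects account for differing susceptibility. Frequency and direction are fixed, so the larger velocity and displacement at 2 m/s² are simply part of what stronger oscillation means here.

None of these risks seems large enough to warrant a change, so go ahead as planned. Provided the diagnostics are satisfactory, I would be fairly confident in concluding that raising the amplitude from 1 to 2 m/s² hastens reported mild nausea in blindfolded young adults oscillated fore and aft at 0.3 Hz.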